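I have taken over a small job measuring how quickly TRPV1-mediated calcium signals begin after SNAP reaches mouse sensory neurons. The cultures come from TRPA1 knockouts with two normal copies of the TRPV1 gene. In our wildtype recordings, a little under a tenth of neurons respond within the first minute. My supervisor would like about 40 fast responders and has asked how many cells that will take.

Borrowing a wildtype rate would worry me if TRPV1 were deleted, since TRPA1's slow SNAP responses can then almost disappear. These mice retain TRPV1, however, and its fast responses largely survive the loss of TRPA1. The ordinary calculation applies, so I divide responders wanted by the expected rate. Taking 8% gives 40/0.08, or 500 neurons, and I will plan on 650 for a margin. Published evidence is limited and varies between labs, so I will check counts and amplitudes on the first coverslips as I collect them.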